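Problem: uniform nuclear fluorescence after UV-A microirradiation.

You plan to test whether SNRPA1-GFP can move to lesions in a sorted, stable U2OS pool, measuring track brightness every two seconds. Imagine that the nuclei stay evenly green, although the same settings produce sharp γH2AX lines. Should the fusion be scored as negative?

Explanation: Little or no stripe is expected from these cells untreated, even though the fusion can accumulate. Blocking transcription or splicing reveals its recruitment.

Action: Leave the laser settings alone. Repeat with three dishes, pretreated for one hour with vehicle, 50 μM DRB or 100 nM spliceostatin A, and include a GFP-only control. Record a stripe that needs either drug as inhibitor-dependent. If the nuclei remain uniform, or you need a drug-free assay, express SNRPA1-GFP transiently and irradiate cells roughly two to four times as bright as your pool.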